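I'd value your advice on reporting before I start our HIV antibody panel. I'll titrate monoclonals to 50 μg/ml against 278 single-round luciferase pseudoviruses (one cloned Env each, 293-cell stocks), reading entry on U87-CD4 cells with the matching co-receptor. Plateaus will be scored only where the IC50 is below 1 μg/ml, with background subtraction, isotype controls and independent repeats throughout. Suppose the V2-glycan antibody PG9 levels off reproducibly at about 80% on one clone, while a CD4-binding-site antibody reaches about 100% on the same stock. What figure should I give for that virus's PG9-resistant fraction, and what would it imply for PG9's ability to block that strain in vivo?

I first want to know whether the plateau is real. With an IC50 below 1 μg/ml, the top dose is over fifty times higher, so a curve of ordinary slope should be nearly complete. The CD4-binding-site antibody reaching 100% also argues against background or Env-independent entry. Since the Env is cloned, I'd attribute the residual infectivity mainly to variation in glycosylation or conformation. PG9 depends on particular glycoforms at and around N160, so identical sequences can give virions with different sensitivities.

That makes me wonder whether 293 cells create a resistant population that T cells wouldn't. Producer cells do affect glycan processing, and could shift the plateau either way. But for it to vanish, T cells would have to make nearly every infectious virion PG9-sensitive. Much of Env's uneven processing comes from its own crowded glycans restricting enzyme access, and primary cells also produce mixed glycoforms. I therefore expect incomplete neutralization to carry over, though the percentage may differ.

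I'd report a PG9-resistant fraction of about 20% of infectivity, or maximum neutralization of about 80%, specifying 293-produced pseudovirus on U87-CD4 cells. In vivo, PG9 alone would probably block this strain incompletely even at high concentrations, which favours pairing it with an antibody to another site. The figure doesn't translate into 80% protection or a 20% population of genetic escape mutants. Your panel can go ahead as planned.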